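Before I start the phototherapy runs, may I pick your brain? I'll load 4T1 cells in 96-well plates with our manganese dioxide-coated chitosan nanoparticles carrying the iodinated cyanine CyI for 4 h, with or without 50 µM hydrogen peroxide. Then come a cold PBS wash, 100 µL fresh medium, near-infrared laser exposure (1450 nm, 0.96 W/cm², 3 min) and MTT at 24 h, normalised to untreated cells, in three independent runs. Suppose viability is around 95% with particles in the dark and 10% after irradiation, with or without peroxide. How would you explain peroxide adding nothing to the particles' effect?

Most likely the laser is cooking the cells, leaving peroxide nothing to add. Could the light really do that without particles? Water absorbs strongly at 1450 nm, roughly 30 per cm, so your 3 mm of medium takes up nearly everything. A 0.32 cm² well receives about 0.3 W, or 55 J over three minutes, and warming 100 µL by 20 °C takes only about 8 J. Even with substantial heat loss, I'd expect lethal temperatures, so that 10% says nothing about photodynamic action or oxygen generation. I'd switch to CyI's absorption band, probably using 808 nm, include laser-only wells, measure the medium temperature, and then compare with and without peroxide.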